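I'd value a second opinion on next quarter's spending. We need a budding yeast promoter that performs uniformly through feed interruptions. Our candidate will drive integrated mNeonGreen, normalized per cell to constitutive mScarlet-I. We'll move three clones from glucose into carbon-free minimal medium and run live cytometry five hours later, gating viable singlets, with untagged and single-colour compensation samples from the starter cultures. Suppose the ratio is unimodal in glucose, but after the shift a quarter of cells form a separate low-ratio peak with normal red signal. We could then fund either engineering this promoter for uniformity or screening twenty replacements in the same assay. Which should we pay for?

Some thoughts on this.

Both purchases assume that the low peak reflects promoter activity. Yet yeast without carbon largely stop dividing and make little protein, while mNeonGreen is stable. Most green signal at five hours should therefore come from protein made in glucose. Even complete promoter shutdown in a quarter of the cells would hardly lower their ratio, so something probably has to dim or remove existing protein.

Dead cells and doublets are largely gated out, and agreement among three clones would argue against an integration accident. Starvation can change autofluorescence, which the starter controls would miss, but this is unlikely to split a reasonably bright population. Selective degradation is possible, although no degron is described.

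The cells do, however, control the chemical environment of the fluorophores. Without glucose, proton pumping falls and the cytosol acidifies, especially in ordinary acidic minimal medium. Cells with different energy reserves or respiratory capacity can maintain quite different pH values while remaining viable. With a pKa near 5.7, mNeonGreen dims in the range that starved cytosol can reach, whereas mScarlet-I is somewhat more acid tolerant. A more acidic subpopulation could thus lose green while its red stays within the normal spread. This seems more likely than promoter bimodality, though it remains an inference.

The deciding check is to take starved and glucose-grown aliquots and read them before and shortly after equilibration in neutral buffer with ionophores or gentle permeabilization, with translation blocked. If the peaks merge, the protein was present all along. If they persist, a real abundance difference needs explaining, including possible induction in the brighter cells.

Neither project should be funded yet. Engineering could target a fault that does not exist, and twenty replacements could all inherit the same artefact. Pay for the pH equalization test, and retain the current candidate if the split disappears.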